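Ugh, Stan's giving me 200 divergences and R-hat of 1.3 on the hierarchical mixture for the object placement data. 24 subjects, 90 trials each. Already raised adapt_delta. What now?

Stop raising adapt_delta and reparameterise. My best bet is a funnel in the subject-level effects, possibly with chains settling on different mixture solutions.

Look at per-chain traces and a pairs plot with divergences marked, then work through these:

1. If divergences cluster where a group SD approaches zero, it's the funnel. Use non-centred effects, such as theta = mu + tau * z with z ~ std_normal(), on the logit scale for weights and the log scale for spreads. Give tau a half-normal prior with scale 0.5 to 1.

2. If chains are individually stable but sit at different values, you have multiple modes. Similar lp__ with swapped parameters means label switching, so order the exchangeable components or anchor each to something known, such as the target. Different lp__ suggests a local mode, so initialise near a pooled fit, then check that other starts don't find a better one.

3. If weight and spread form a ridge, the components are imitating each other. A broad memory component looks much like guessing, and 90 trials may not separate them. Fix guessing as uniform over the response area, scale coordinates to about ±1, and use informative priors, such as normal(-2.5, 1) on the logit guess rate.

4. If a component's SD collapses toward zero, it is latching onto a few points, often repeated or default clicks. Check for those and use a lognormal prior centred on a plausible error.

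The quickest way to separate a coding problem from a data problem is to fit data simulated from the model, first without the hierarchy. Check that log_mix or log_sum_exp is applied per trial, with fully normalised densities. Use four chains with 1,000 warmup and 1,000 sampling iterations, and aim for no divergences, R-hat below 1.01 and ESS above 400.

If it still misbehaves, let only bias and precision vary by subject and share the mixture weights. Failing that, a single Student-t error model often answers the bias question well.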